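A genome assembler would naturally assume that sorting sequence into its two parental copies loses none of it. Yet FALCON-Phase keeps only the stretch of each alternative sequence that aligns to the primary assembly. Unmatched ends, probably where the copies differ structurally, disappear, and the copies look too alike.

A biochemist may likewise trust a gentle spin to remove only debris from worms ground without detergent. It also removes membranes and their bound proteins. A mutant that puts more of a protein in that pellet seems to have less of it.

In both cases, the property under study helps to decide what reaches the measurement.

Worked case.

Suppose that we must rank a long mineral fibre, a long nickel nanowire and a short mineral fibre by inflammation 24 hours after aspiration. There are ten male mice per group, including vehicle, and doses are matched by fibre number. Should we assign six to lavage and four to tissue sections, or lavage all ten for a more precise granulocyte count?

Lavage also retains only part of its sample, and when treatment changes that part, replication merely sharpens a biased estimate. The washed lung corresponds to the trimmed ends or the pellet. Long mineral fibres can thicken and congest tissue, possibly keeping cells from washing out, so the worst material could fall below the nanowire. Unlike sequence lengths, however, tissue scores and cell counts cannot be added to recover a total.

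Divide the animals, because lavage can understate even acute inflammation enough to reverse the order. At 24 hours, fix the unlavaged lungs with 10% formalin and stain 4 µm sections of every lobe, since lesions are patchy. Score coded slides for infiltrates, early granulomas and thickening. Report an order where both readouts agree, and leave a fibre with severe lesions but modest counts tied or unresolved.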